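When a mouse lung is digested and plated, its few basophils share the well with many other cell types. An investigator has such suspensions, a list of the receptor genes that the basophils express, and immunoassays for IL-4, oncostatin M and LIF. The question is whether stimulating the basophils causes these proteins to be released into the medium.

Measured cytokine equals background plus triggered release, so the response is stimulated minus isotype. A zero can mean either incapable cells or an ineffective trigger. Despite Cd200r3 transcription, anti-CD200R3 (Ba13, 1 µg/mL) can be ineffective in these digests. Hence, use anti-FcεRIα (MAR-1, 1 µg/mL), which evokes all three proteins from naive, unprimed preparations. By 24 hours, background has grown and the LIF difference has vanished, so measure at 3 hours. Because laboratories' results disagree, verify the choice by splitting one digest between both antibodies and their isotypes.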